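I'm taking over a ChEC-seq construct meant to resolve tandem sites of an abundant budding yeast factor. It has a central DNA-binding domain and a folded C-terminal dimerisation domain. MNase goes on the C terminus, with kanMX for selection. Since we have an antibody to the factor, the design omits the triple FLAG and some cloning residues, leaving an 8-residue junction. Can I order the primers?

The bits being tidied away sit between an enzyme and its anchor. Anything in that position is also a spacer, whatever it was put there for, and taking it out limits how far the enzyme can swing. Whether that matters depends on how far off the anchor holds it.

My anchor is the end of the dimerisation domain, and I don't know where that lies relative to DNA. If it points away, I might get healthy cells, a perfect blot and no cuts, and blame weak binding. C-terminally tagged Rap1 fails with 8 residues, probably like this. Some proteins manage fine, so it's only a risk, but Abf1 and Reb1 manage without becoming any sharper.

I'll redraw before ordering. Trimming is no reliable way to separate tandem sites, so the FLAG and cloning residues go back in, giving about 33 residues ahead of MNase 83–231. I'll look for calcium-dependent smearing by about 2.5 minutes, with free nuclear MNase for comparison, before deriving other strains. If the cutting pattern doesn't distinguish my sites, I'll try the N terminus, still with the long linker.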